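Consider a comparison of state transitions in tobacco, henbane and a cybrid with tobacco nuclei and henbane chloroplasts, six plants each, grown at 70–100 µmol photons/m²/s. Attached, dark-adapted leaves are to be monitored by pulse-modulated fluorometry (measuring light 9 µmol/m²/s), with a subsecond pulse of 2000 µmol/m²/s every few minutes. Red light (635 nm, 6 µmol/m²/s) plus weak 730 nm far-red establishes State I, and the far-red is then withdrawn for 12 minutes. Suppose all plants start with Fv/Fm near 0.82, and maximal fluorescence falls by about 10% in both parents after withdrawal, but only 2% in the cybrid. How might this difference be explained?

A fall in maximal fluorescence could reflect photoinhibition, but about 15 µmol/m²/s in total is far below growth light, and the few brief pulses add little. Damage would also have to affect both healthy parents five times more than the cybrid, and begin when far-red was removed. That is very unlikely, as is substantial energy-dependent quenching at this intensity.

Your measuring light is strong enough to be actinic, but it is the same for all plants and simply adds to the light favouring photosystem II. The parents' typical 10% response shows that the regime works.

The likeliest explanation is that the cybrid's transition to State II is largely impaired by a mismatch between tobacco nuclear products and henbane chloroplasts. Normally, reduced plastoquinone activates the STN7 kinase through cytochrome b6f, and phosphorylated LHCII moves to photosystem I. STN7 and LHCII are nuclear-encoded, while the cores of b6f and photosystem I are plastid-encoded. The mismatch could disrupt kinase activation, docking, or processing of imported LHCII, whose N-terminus carries the phosphorylated threonine, all without lowering Fv/Fm.

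Immunoblots for LHCII size and phosphorylation under both lights, with 77 K fluorescence spectra, would narrow down the step and check that the cybrid is not instead stuck in State II.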